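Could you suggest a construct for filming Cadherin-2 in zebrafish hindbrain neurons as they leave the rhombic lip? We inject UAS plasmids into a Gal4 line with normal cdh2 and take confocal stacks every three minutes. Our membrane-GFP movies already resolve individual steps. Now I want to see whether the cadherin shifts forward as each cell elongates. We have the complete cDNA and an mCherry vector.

Movies like these come from cells making plasmid-encoded protein on top of their own cadherin. Extra full-length Cadherin-2 can stop migration. Removing only adhesion is also risky, because a nonadhesive cadherin with a tail resembles a dominant negative, probably competing for catenins. Cells can look healthy and polarized yet never depart.

Remove both connections:

1. Keep the signal peptide, prodomain and first extracellular repeat, EC1.
2. Delete EC2–EC4.
3. Keep EC5, the transmembrane segment and the few charged residues following it.
4. Replace the rest of the tail with mCherry.

This protein follows the cell's own cadherin by associating sideways with it, and neurons can express it brightly while still migrating.

Support comes from a few recordings in one cell type, so compare your brightest cells with reporter-negative neighbors for departure, chain formation, speed and direction. Include an ectodomain-deleted, tail-bearing construct as a disruption control. Confirm colocalization and co-immunoprecipitation with GFP-tagged full-length cadherin, and identify surface signal with a membrane marker.

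Then divide front, middle and rear thirds' fluorescence by the cell total, scoring rest and elongation separately.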